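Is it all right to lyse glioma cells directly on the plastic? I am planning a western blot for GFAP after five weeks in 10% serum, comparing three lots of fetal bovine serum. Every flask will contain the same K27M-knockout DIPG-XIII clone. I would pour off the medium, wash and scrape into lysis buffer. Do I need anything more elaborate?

Scraping is fine here. Pouring off the medium causes trouble with DIPG-XIII cells that retain K27M and ASCL1, because they regrow floating spheres after the die-off in serum. Those spheres differ from the attached cells and need their own lysate.

All your flasks lack K27M, so spheres will not return and there is no sphere fraction to lose. Wash away the debris with cold PBS, lyse the attached layer, and load equal amounts of protein from each serum lot, as you planned.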